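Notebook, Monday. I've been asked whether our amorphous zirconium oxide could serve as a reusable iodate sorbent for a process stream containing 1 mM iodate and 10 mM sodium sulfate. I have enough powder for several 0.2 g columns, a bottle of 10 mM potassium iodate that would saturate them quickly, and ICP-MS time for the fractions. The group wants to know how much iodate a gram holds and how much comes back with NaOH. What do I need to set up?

That bottle would mislead me twice. It would overstate capacity for our stream about tenfold. It would also leave a tenth to a fifth of the iodate behind after NaOH, whereas columns loaded from 1 mM iodate with sulfate usually strip completely.

So I need the stream itself, at its own pH. I'll load fresh beds until outlet iodate settles at the inlet level, rinse with 15 mL of deionized water, and pass 0.1 M NaOH until release is negligible. Bound iodate is what I fed minus what left in the effluent and rinse. Recovery is stripped divided by bound, and I'll confirm any shortfall by analyzing the solid for iodine.

Between loadings I'll wash, pass 0.1 M HCl until outlet and inlet pH match, and rinse briefly.

Why the residue? Perhaps concentrated iodate bonds to sites that sulfate would block, or perhaps heavy loading alone traps it. Neither is established, and neither changes my job. I'll run four cycles on our stream and report the first separately, since it can fall short even with sulfate.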